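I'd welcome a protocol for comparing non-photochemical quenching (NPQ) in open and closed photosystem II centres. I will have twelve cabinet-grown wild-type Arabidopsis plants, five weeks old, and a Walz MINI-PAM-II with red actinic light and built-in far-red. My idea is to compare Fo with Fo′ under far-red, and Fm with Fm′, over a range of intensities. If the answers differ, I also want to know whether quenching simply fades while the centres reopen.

Start with the instrument, because far-red on this model can slightly boost the measuring light. That pushes Fo′ up and your open-centre NPQ down. For scale, an imagined 2% boost at a true Fo/Fo′ of 1.10 loses about a fifth of the result.

1. At your final settings, turn far-red on and off several times over an inert fluorescent standard (S) and a non-fluorescent blank (B). If both stay flat, skip step 2.

2. The fix I'd reach for first is r = (S_on − B_on)/(S_off − B_off), with each far-red reading replaced by (reading − B_on)/r. Subtract B_off from the other readings. Use it only if it erases the step on a second standard of different brightness.

3. Dark-adapt the plants overnight and measure Fo and Fm. One workable schedule is 10-minute red steps from 25 to 1,135 µmol m⁻² s⁻¹, each followed by a 10-second break in the red light for Fo′ under far-red.

4. With centres reopened, take F′ immediately before a 1-second pulse of 8,000 µmol m⁻² s⁻¹, and Fm′ during it.

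5. Apply any far-red correction. To allow for photosystem I fluorescence, one option is to subtract a constant estimate from every reading.

6. Calculate NPQopen = (Fo/Fo′ − 1) × Fm/Fo and NPQclosed = Fm/Fm′ − 1.

7. To test for fading, regress Fm/F′ − 1 on Fm/Fm′ − 1. Use pairs taken within a second, with centres almost fully and equally open before each pulse. The slope estimates NPQopen/NPQclosed, and the intercept approaches Fm/Fo − 1.

Expect the open value to stay about a third below the closed one. In wild type the slope matches the direct ratio, and the gap does not come from fading during reopening. One suspicion is extra triplet quenching in closed centres, with non-additive kinetics the competing idea.

Both estimates use the same corrected readings, so their agreement cannot vouch for step 2. Settle that on the standards before you clip in your first leaf.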